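When is one thing really two? Analysts who cluster neuronal activity to count the variables behind a choice tend to find too few. Variables that rise and fall together probably collapse into a shared cluster, which is then counted once.

At hyperexcitable fly synapses, a spontaneous event credited to one vesicle probably comes from several. The supposed unit is inflated, and vesicle counts based on it fall short. The mechanisms differ, but neither method resolves its smallest object.

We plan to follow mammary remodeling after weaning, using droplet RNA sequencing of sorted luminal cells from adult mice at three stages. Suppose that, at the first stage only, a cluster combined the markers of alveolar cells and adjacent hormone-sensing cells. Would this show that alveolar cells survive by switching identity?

The inference needs every observation to have a single source, since unresolved sources merge their properties. Like the synaptic event, a barcode may sum two contributors, and a stage that digests poorly could then pass for a stage of conversion.

Switching is therefore unproven. Epithelial neighbors probably remain coupled through digestion and sorting, giving doublet estimates of up to about 30%, well beyond the loading prediction. Build a synthetic mixture from that sample's two parent profiles, weighted equally. A correlation of 0.99 or higher, together with elevated counts, no distinctive genes and concentrated DoubletFinder calls, warrants removal as putative doublets. If the cluster survives, stain sections for both programs before calling it transitional.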